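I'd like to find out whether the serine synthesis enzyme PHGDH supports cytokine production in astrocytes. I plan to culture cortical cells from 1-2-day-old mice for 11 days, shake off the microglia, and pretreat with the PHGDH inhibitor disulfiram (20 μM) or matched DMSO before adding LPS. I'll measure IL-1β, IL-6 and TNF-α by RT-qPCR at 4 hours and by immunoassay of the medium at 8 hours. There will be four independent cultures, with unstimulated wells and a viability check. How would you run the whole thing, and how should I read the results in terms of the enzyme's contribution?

The obvious reading would be that if disulfiram lowers cytokine RNA and protein while the cells stay viable, PHGDH supports the response. And I do expect the cytokines to fall.

But would they fall anyway, without PHGDH being involved? Disulfiram modifies reactive cysteines in many proteins. At micromolar concentrations it can suppress NF-κB signalling, which LPS uses to induce all three of your genes. It also inhibits aldehyde dehydrogenases, disturbs glutathione and copper handling, and blocks gasdermin D pores, a route of IL-1β release. At 20 μM these effects are well within reach, and they mostly push in the direction you're hoping for. DMSO, unstimulated wells and viability won't distinguish them from PHGDH inhibition.

So I'd make the main comparison genetic. After the shake-off, replate at equal density and check for residual microglia with Iba1. Knock down Phgdh with two independent siRNAs alongside a non-targeting control, confirm protein loss at about 72 hours, and restore expression with a resistant construct, ideally comparing active and catalytically dead enzyme. In parallel, pretreat for an hour or two with NCT-503 or its inactive analogue. Confirm reduced serine synthesis using labelled glucose. Since ordinary medium supplies serine, compare serine/glycine-free and replete media, both with dialysed serum.

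Then add LPS, say 100 ng/ml, and keep your 4-hour RNA, 8-hour medium and viability measurements, analysing the four cultures as paired replicates. Secreted IL-1β may be barely detectable without a second stimulus such as ATP, so rely on its RNA or cellular precursor.

A reduction with knockdown that active enzyme reverses would support a contribution from PHGDH. If disulfiram still suppresses cytokines in thoroughly depleted cells, that points to its other targets. The experiment as planned can tell you whether disulfiram reduces astrocyte cytokine production, but it cannot assign that effect to PHGDH.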